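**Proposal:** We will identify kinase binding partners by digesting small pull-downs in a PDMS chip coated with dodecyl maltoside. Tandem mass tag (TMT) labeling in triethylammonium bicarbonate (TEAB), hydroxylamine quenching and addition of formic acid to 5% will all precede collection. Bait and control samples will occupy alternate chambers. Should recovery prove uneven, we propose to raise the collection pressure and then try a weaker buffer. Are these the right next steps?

**Review:** Both fallbacks assume that a reaction sequence borrowed from tubes is harmless inside a narrow polymer device. Yet a mixture that one container tolerates may damage another, and gas that would rise into a tube's headspace can lodge in a channel. A chemical problem then looks like bad plumbing.

In this design, an obstructed control chamber would deliver too little peptide, making background proteins appear enriched with the bait. An obstructed bait chamber could hide real partners. Pushing harder would leave the source of the obstruction in place.

The step to suspect is hydroxylamine followed by formic acid, which can produce bubbles and darkened channels in PDMS. The evidence is qualitative and comes from one platform, and decomposition of hydroxylamine by acid remains only a proposed explanation. Although bicarbonate seems the obvious source of gas, a Tris quench prevents the problem with TEAB still present.

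Please make changing the quencher your first response, or better, your starting method. After labeling, add one third of the reaction volume of 200 mM Tris at pH 8 and shake for an hour. Then add an equal volume of 10% formic acid. Allow room for 2.7 times the labeling volume, and confirm that a blank chip stays clear before touching pressure or buffer.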